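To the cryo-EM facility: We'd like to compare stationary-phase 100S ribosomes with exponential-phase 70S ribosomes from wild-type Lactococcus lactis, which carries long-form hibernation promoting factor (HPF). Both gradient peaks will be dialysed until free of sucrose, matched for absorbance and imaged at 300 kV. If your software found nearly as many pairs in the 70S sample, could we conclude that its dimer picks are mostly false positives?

Thanks for the outline. Most users would worry about sucrose spoiling the contrast and confusing the picker, but your dialysis takes care of that.

What catches our attention is that your negative control is defined by a separation performed well before freezing. Unless something stops them, the components of a fraction remain free to react, and the starting species gives way to its products. Mouse blood has a comparable problem: left on ice, it can lose arginine and gain ornithine, probably through continuing enzyme activity, however clean the draw.

A cleanly collected 70S peak is no safer. Long HPF comes as a pair, and a single ribosome carrying it probably uses the unoccupied half to bind another after fractionation. You would score correct picks as errors, and might throw away two useful datasets.

Exponential 70S material from this organism can look as dimer-rich after dialysis as the 100S peak, so that result wouldn't condemn the software. Please let us screen both samples, annotate a subset by hand and test the picker against it. We'll check for a repeated 30S–30S interface, classify the dimers together with their source labels retained, and pool them if the sources mix across classes. For a true negative, send ribosomes from a strain lacking HPF or its C-terminal dimerisation domain.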